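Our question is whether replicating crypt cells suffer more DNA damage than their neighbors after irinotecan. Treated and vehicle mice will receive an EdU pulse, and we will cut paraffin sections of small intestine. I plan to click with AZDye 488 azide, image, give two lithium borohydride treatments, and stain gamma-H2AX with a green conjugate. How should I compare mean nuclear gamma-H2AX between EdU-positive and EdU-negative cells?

EdU clicked with AZDye 488 keeps fluorescing brightly in paraffin sections of mouse intestine after two borohydride treatments. Your second green image would therefore contain gamma-H2AX plus EdU, with the extra light confined to the cells you suspect of greater damage. Whether a nucleus gets falsely called damaged depends on the antibody's relative brightness, your exposure and your cutoff, but the added light enters the mean regardless. Vehicle mice cannot reliably correct for it, because the drug may also alter EdU incorporation.

The easiest repair is to detect gamma-H2AX in Cy3 and put nothing else in green after the click.

If you must use the green conjugate, stain and image it on unclicked sections. Bleach for 15 minutes in 1 mg/mL lithium borohydride, and check that even the most intensely stained nuclei have gone dark. Then perform the click, which remains effective after this treatment, and match nuclei between images.

For this study, I would order the Cy3 reagent and compare its mean nuclear intensity between EdU-positive and EdU-negative crypt cells within each mouse.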